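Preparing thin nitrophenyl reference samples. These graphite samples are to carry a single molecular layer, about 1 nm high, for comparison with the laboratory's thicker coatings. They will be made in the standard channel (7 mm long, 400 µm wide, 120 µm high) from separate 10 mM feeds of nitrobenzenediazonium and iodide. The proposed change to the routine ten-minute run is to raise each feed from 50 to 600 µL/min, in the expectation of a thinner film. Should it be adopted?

1. Note that the target is a monolayer and the change is towards very fast flow. Trouble arises when people slow a short run to gain thickness, since 10 µL/min gives about half the mid-channel thickness of 50 µL/min. Here the usual expectation holds, as ten minutes at 600 µL/min gives about 1 nm.

2. Load 6 mL of each solution plus priming volume, so that neither syringe empties early.

3. Adopt the change and run both feeds at 600 µL/min for ten minutes, making the usual height check across a scratch by atomic force microscopy.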